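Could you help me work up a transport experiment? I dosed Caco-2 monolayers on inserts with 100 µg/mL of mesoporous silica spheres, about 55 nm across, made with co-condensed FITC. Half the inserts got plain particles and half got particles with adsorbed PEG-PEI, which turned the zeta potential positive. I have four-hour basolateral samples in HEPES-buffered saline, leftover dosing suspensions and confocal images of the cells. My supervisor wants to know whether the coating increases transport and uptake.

A quick comparison of raw signals could rank your formulations backwards. PEG-PEI can cut the fluorescence of such particles by a factor of about 5 to 20 at neutral pH, so a coated sample could hold several times more silica and still read lower. For spheres as small as yours, start by assuming twentyfold. The positive zeta potential is no promise of brightening. PEI may hold protons near the dye, although quenching by amines and dye loss are also possible.

First, find your own factor, since that range rests on little evidence and may shift with buffer or polymer loading. Coat a fresh aliquot while giving a plain aliquot the same incubation and washes, and test the supernatants for escaped dye. Match the silica concentrations, choose one gain that covers both, and calculate R = (coated − blank)/(plain − blank).

Next, make two calibration series in your transport buffer, one from each leftover dosing suspension. Separate curves allow for any difference in dye per milligram.

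Then add NaOH to a final 1 M in the basolateral samples, calibrators and blanks, for example one volume of 5 M to four volumes of sample. Rock them overnight. With the silica dissolved, dye from both formulations shares an alkaline solution, and weak samples become easier to detect. Excite at about 490 nm and collect at 520 nm.

For each insert, concentration is (signal − blank)/slope of the matching curve, plotted against concentrations before adding base. Multiply by basolateral volume and divide by the dosed mass to get the fraction transported. Call this transported label, because leaked dye could account for a small signal.

Digest your brightness pair too. If R climbs towards 1, the dye's surroundings were probably responsible. If it stays low, suspect lost dye.

Finally, take no uptake ratio from the images, even after dividing by R, because intracellular pH alters brightness again. Brighter cells with the dimmer formulation support greater uptake only qualitatively. Confirm that with a pH-insensitive label.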